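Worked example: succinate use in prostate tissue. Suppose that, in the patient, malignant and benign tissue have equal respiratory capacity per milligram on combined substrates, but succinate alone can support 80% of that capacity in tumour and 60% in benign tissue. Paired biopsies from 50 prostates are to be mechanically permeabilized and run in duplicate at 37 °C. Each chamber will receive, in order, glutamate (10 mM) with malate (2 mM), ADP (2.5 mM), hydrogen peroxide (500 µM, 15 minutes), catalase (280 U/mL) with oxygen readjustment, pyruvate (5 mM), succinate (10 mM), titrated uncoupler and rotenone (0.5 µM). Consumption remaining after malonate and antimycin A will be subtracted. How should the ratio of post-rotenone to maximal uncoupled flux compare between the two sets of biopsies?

Rotenone removes the complex I contribution, so your corrected ratio measures succinate-supported capacity over combined capacity, both uncoupled. It should reflect the patient's values to the extent that preparation and the earlier additions preserve that balance.

Permeabilized tissue respirometry was developed largely on muscle fibres, and relies on substrates reaching intact mitochondria throughout the sample. Prostate is glandular and fibromuscular and separates less neatly. However, teasing opens its epithelial cells, its lower oxygen demand eases diffusion limits, and your substrates are generous. Taking both rates from the same piece also cancels most differences in accessible mass, so access is unlikely to erase a 20-point gap.

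The peroxide deserves more thought, because catalase stops the exposure without repairing damage. Aconitase and 2-oxoglutarate dehydrogenase are generally more sensitive than succinate oxidation, so the denominator could shrink, perhaps unequally between tissues. To erase the difference, though, benign combined flux would have to fall by a quarter with its succinate flux and the tumour both untouched. That means losing over 60% of the increment supplied by NADH-linked substrates in benign tissue alone. By comparison, halving that increment in both would give about 0.89 and 0.75, preserving the order. Some compression is plausible, but such one-sided damage is less likely, particularly as the tissue consumes peroxide and the later pyruvate supplies another source of NADH.

You should expect a higher ratio in tumour, roughly 0.8 against 0.6 in benign tissue. Lasting peroxide inhibition could raise both somewhat and narrow the gap, so if you want to quote them as exact unstressed values, run a subset without peroxide.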